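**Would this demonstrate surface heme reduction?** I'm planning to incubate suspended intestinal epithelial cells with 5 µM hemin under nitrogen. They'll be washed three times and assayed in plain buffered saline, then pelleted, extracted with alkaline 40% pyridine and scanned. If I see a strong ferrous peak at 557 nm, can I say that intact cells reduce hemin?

**Best answer**

Reductants from the culture medium are the obvious worry, but your washes deal with those. I'd look at the concentrated solvent touching the cells. A procedure that harms its subject can generate the very result being sought. Mouse hypothalamic neurons deprived of inhibition can die, probably from overexcitation, and the effects of losing them can be mistaken for altered signalling.

With yeast, 40% pyridine makes the ferrous signal creep upward, probably because cell contents spill out. I can only suspect this in your cells, but you might be attributing extraction chemistry to their surface.

Start from the yeast procedure, where 10–20% is fairly stable even in alkali: use 10% pyridine in 0.2 M NaOH for 1–2 minutes, remove the cells, then raise it to 20%. Compare 10%, 20% and 40% extractions, scanning four times within 15 minutes. Include time-zero samples, since steady scans cannot exclude instant reduction. Choose the lowest concentration with steady readings and adequate recovery after dithionite.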